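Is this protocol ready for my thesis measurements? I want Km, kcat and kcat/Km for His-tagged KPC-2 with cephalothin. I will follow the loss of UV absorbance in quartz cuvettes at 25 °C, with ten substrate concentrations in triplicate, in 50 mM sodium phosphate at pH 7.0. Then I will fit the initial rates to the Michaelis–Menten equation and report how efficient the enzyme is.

Run the curves in 10 mM HEPES with 150 mM NaCl and 0.1 mg/mL BSA, at pH 7.0. Phosphate is a competitive inhibitor of KPC-2, with an apparent Ki near 7 mM, and you would be using about seven times that. Your fit could look excellent while giving a Km at least threefold higher than in the HEPES mixture. Expect kcat/Km to improve about fivefold when you switch.

Cutting phosphate to 10 mM wins back only some of the loss, and the Ki is too approximate to correct your numbers afterward. Don't strengthen the HEPES either, because going from 10 to 100 mM roughly triples cephalothin Km.

To test your own setup, collect replicate saturation curves over 10 to 100 mM buffer, all at one pH, with NaCl making up the differences in ionic strength. Any trend in Km or kcat shows that the constants depend on the mixture.

If you need a phosphate run to match older work, label its constants as apparent. Make dilute HEPES with salt your main thesis condition.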